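On a quick reading, I'd blame any sickly worm on an auxin plate on the tagged protein that auxin removes. But at high doses, auxin from ethanol stocks supports poorer growth of the worms' bacterial food, whether through the solvent or the acid form nobody knows. The worms might just be hungry.

Then there are fibroblasts making lipids from labelled galactose. Cutting glucose ought to enrich the label, yet reportedly gives less labelled product, probably because the cells need glucose to build it. In both cases, food is present and nobody has asked whether it's enough.

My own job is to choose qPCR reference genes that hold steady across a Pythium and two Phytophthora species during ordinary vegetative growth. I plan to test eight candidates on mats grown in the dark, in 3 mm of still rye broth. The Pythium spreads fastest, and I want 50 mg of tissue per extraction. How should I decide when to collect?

I too am assuming that one serving is enough, and if it isn't, hunger will get into my measurement. The broth is my bacterial lawn, and transcript levels are my lipid labelling. I could reject a good reference gene because one species was starving. Unlike the glucose cut, though, this shortage develops by itself, so keeping the usual recipe won't prevent it.

In this broth, half the free amino acids can be gone at 20% coverage and nearly all by 80%. Dry mass keeps rising afterwards, and leftover glucose says nothing about nitrogen. So I'll stage by the spent broth. I'll pilot each species from 10% to 80% coverage, filter, precipitate protein, and measure amino acids against uninoculated broth. I'll collect while about half or more remains, trying 45% of the dish diameter first, and pool mats to reach 50 mg. Broth from every dish gets frozen and assayed before its tissue joins a pool.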